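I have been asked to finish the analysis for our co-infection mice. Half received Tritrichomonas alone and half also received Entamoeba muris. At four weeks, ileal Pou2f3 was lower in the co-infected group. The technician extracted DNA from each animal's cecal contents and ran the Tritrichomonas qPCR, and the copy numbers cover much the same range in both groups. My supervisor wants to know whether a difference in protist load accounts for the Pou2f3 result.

Can I take these similar loads at face value? I would hesitate if they came from pellets, because fecal copies can hold steady while the cecal population shrinks, and it is the cecal population that tracks ileal tuft transcripts. But this DNA came from the cecum, so I already have the right measurement. I will go ahead and fit Pou2f3 against copies, group and sex. If the group gap remains at comparable loads, I will report that burden does not appear to account for it and that another mechanism is worth investigating.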